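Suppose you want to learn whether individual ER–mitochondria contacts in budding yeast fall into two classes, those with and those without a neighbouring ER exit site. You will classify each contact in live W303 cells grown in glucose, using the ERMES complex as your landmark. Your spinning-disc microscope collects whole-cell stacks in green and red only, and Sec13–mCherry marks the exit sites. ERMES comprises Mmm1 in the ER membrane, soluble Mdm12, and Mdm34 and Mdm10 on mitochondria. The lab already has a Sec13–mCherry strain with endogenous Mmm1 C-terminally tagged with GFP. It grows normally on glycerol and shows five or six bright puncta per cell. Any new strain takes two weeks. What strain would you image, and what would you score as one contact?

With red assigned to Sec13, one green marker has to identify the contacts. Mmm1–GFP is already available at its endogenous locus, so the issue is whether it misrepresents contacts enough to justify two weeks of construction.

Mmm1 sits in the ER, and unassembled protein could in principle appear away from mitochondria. If that pool clustered, could I tell? With only Sec13 in the other channel, a cluster on bare ER would look just like a contact. The cells would still respire using their real contacts, and one stray spot in some cells would leave the count near five or six. Such spots might also differ in their proximity to exit sites, manufacturing the very split I am looking for.

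Whether Mmm1 actually clusters alone cannot be worked out from these facts. The experimental evidence, though still thin, indicates that C-terminal Mmm1 fusions do so in about one cell in four, even at native expression, for reasons that remain unclear. Mdm12 and Mdm34 fusions are more dependable, and Mdm34 has the advantage of residing on mitochondria. Two weeks is a modest price when the conclusion rests on the identity of each spot.

I would build and image an endogenous Mdm34–GFP Sec13–mCherry strain, leaving Mmm1 untagged, and count each resolved Mdm34 punctum once across adjacent sections as one contact. My two checks would be to view the new fusion separately against a red mitochondrial marker, which would reveal any stray foci, and to test exit-site proximity against chance. I am confident in this choice for ERMES contacts specifically.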